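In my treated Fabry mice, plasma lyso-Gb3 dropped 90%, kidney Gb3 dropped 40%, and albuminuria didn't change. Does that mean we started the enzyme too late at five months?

Not necessarily. That pattern is common with enzyme replacement, and it can't by itself show that five months was too late. Plasma lyso-Gb3 largely reflects accessible tissues such as liver and endothelium, while kidney, especially its podocytes, clears much more slowly.

I'd consider these explanations in order:

1. There may be little Fabry-related albuminuria to reverse. Ordinary Gla knockouts store Gb3 but have mild, inconsistent kidney disease. Compare vehicle animals with age- and sex-matched wild types. If they overlap, use storage as your endpoint, or move to the Gb3 synthase transgenic Fabry mouse, which develops clear renal impairment.

2. The relevant cells may not have cleared. A 40% fall in whole kidney can leave podocytes or some tubular segments heavily loaded. Examine toluidine blue resin sections or electron micrographs. Also measure non-, mono- and di-hydroxylated Gb3 separately by mass spectrometry. The hydroxylated forms respond little to enzyme, at least in male mouse kidney, so 40% may represent most of the responsive pool. Persistent inclusions argue for a higher dose, longer treatment or better delivery, though more enzyme may not help if only hydroxylated Gb3 remains.

3. The study may be too short or noisy. Mouse urine albumin varies considerably, so average albumin-to-creatinine ratios from two or three collections and compare each animal with its baseline. If vehicle animals worsened while treated ones held steady, that is a benefit.

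4. Damage may already have been established. This becomes more likely if you are using the transgenic model, where albuminuria starts well before five months. Podocyte loss, glomerulosclerosis or fibrosis despite good cellular clearance would support it.

Start with the wild-type comparison, then examine the kidneys you have with PAS, picrosirius red and WT1 podocyte counts. If urine remains, measure a low molecular weight protein such as retinol-binding protein, because albuminuria can also come from poor tubular reabsorption.

To test timing directly, start cohorts at six to eight weeks and at five months, using the same dose for at least 12 weeks, each with its own vehicle and wild-type controls. Harvest a few animals at each starting age to establish what damage was already there, and put a little cortex into glutaraldehyde at every necropsy, since paraffin processing removes the stored lipid.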